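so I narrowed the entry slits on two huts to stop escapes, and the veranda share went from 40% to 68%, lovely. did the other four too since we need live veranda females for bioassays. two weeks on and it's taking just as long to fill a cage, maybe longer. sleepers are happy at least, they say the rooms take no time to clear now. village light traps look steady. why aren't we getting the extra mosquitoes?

Most likely the narrower slits are letting fewer mosquitoes in. The veranda share probably rose because the rooms are emptier, which fits the quick clearing and steady village catches. If a hut used to give 40 veranda females out of 100, the same 40 out of 59 gives you 68% and no extra mosquitoes.

Narrower openings don't cut entry everywhere, and they can steer would-be escapees into a trap, so check in your own huts. Compare actual room, veranda and total counts per hut per night, especially for the period when only two huts were altered and the other four served as controls. Keep anophelines and culicines separate, as they may respond differently.

- If totals fell and veranda counts stayed flat or dropped, reduced entry is the likely answer, since stopping escapes alone should raise the total. Restore the original slit width.
- If veranda counts of your species rose but usable females didn't, they are probably dying before they reach the cage. Collect at first light, provide sugar pads, and carry the cups under a damp towel.
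- If totals fell equally in the unaltered huts, look for a shared problem, such as ants, dry moats or torn screens.

I'd reopen three huts now and leave three narrow for six nights, rotating the sleepers because people differ in attractiveness. Judge by live veranda females per night. If it's close, swap the settings for another six nights to allow for hut position.

If escapes are still a worry, try an inward tapering funnel or baffle behind the original opening, keeping the original gap. Baffles may hinder entry too, so test it on one or two huts first and keep it only if the veranda count improves. Releasing marked females inside at dusk and counting them at dawn will show how many you actually lose, though not how many are kept out.

To fill cages meanwhile, use the live room females too, provided the huts are untreated and your protocol allows it. For susceptibility tests, rearing locally collected larvae is the better fallback, since it gives you unfed females of known age. Record the date each hut was altered, as those catches won't be comparable with your earlier data.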